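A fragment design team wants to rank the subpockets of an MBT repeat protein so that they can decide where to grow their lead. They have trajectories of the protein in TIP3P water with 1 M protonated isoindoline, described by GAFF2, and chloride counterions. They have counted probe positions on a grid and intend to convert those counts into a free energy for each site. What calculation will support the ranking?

First establish that the probes are dispersed, because the conversion depends on it.

A voxel's count reflects the local density ρ, giving ΔG = −RT ln(ρ/ρ₀). Taking the nominal concentration as ρ₀ assumes that all probes are available. If only a fraction f is free, a weakly occupied site fills roughly in proportion to fρ₀, while clusters touching the protein can inflate other counts.

Charge cannot guarantee that f is near one. The Debye length is about 3 Å/√I, with I in mol/L, so at 1 M repulsion is screened enough that rings may stack. Look for persistent stacks and a strong ring-centre radial distribution peak at 3.5–6 Å.

Removing these requires a short-range penalty between probes alone. Hold an uncharged dummy at each ring centre, zero its Lennard-Jones terms with other types, and give dummy pairs

U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6].

With Rmin = 12 Å and ε = 0.0001 kcal/mol, U falls from 53 kcal/mol at 4 Å to 0.4 at 6 Å. These values have had little testing, so rerun and confirm that the peak vanishes and the distribution plateaus near one. Then rebuild the grid, remembering that the penalty can suppress multiple occupancy.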